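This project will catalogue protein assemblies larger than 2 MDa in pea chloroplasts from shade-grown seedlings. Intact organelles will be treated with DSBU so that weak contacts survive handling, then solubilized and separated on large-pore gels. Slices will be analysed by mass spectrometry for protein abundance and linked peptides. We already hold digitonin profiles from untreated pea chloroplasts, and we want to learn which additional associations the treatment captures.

**Extraction.** Our primary detergent will be 1% SDS, with cross-links maintaining the assemblies. Prior DSBU treatment makes chloroplasts largely insoluble in digitonin, and dodecyl maltoside frees little above 2 MDa, so our existing protocol would probably miss the targets.

**Procedure.** Chloroplasts at 0.3 µg chlorophyll per µL will receive 1 mM DSBU (10% DMSO) for two hours, then an equal volume of buffered 2% SDS for 20 minutes, both at room temperature. After clearing (20,000 × g, two minutes), we will separate 20 µg chlorophyll equivalents without Coomassie, using 0.1% SDS in the cathode buffer.

**Validation.** Experience is confined to Arabidopsis, so we will first compare SDS, digitonin, dodecyl maltoside and Triton X-100 on cross-linked pea material. Summed iBAQ and cross-link counts per slice above 2 MDa will decide the choice, because staining can understate SDS recovery. An SDS lane without DSBU will test dependence on cross-linking.

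**Reporting.** We will give apparent masses, verify that known subunits migrate together, and support new associations with interprotein links.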